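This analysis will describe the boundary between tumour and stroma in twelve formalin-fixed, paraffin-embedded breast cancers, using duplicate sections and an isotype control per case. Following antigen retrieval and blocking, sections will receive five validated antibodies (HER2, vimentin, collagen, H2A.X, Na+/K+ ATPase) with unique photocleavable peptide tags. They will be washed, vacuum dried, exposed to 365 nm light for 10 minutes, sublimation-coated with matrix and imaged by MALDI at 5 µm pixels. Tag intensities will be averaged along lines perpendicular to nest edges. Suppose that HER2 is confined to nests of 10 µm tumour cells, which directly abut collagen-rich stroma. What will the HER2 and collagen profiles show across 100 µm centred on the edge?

The tags are cut free before the matrix goes on, so from that point nothing tethers them to their antibodies. At 5 µm pixels, could they move far enough to create a false zone of overlap? To do so they would have to travel a cell diameter or more, and peptides need a liquid phase to move that far. Here the sections are vacuum dried before cleavage, and sublimation deposits matrix from vapour as fine crystals, with no droplets to carry the tags sideways. Laser spot size and stage positioning on an instrument set up for 5 µm imaging should add blur of roughly a pixel. Both tags are also read from the same spectrum at each position, so a positioning error cannot shift one relative to the other. These effects will soften the edge slightly without changing its interpretation.

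The profiles should therefore be two opposing steps. Each 100 µm line spans about 20 pixels. Over the roughly 50 µm inside the nest, or about five cells, HER2 will be high and collagen near background. At the edge, HER2 will fall towards the isotype control level while collagen rises to its stromal plateau. Scaled to their own plateaus, the curves should cross at the histological boundary, with most of the change occurring within roughly 5 to 15 µm.

HER2 is a membrane protein, so individual lines may ripple within the nest, but with only two pixels per cell, averaging will largely smooth this out. Collagen may vary with the arrangement of its fibre bundles. One or two pixels containing both signals are expected where the sampling straddles the edge, and will not be counted as intermingling.

We will report the crossing position and transition width for each case, compare duplicates, and read this pattern as a sharp boundary with tumour directly abutting stroma.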